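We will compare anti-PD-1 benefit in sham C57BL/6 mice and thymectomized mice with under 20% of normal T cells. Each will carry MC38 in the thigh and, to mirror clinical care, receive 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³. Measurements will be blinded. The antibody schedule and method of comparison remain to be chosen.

This design infers a shortage from performance, which can fail when a challenge is so light that both groups cope or so heavy that neither does. Anti-PD-1 alone, for instance, can help both hosts against just-palpable MC38 and so mask lymphopenia.

Your mice, however, will already have established tumors treated with chemoradiotherapy. In that setting shams can benefit while severely depleted mice do not, probably because T-cell expansion becomes limiting. An ordinary four-arm comparison fits.

1. Randomize each host to anti-PD-1 or isotype on the day of irradiation, day 0.
2. Inject 10 mg/kg intraperitoneally on days 2, 5 and 8.
3. Measure three times weekly. Since laboratories' results differ, confirm that the sham arms show benefit.
4. Test the host × treatment × time interaction on log volume in a mixed model.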